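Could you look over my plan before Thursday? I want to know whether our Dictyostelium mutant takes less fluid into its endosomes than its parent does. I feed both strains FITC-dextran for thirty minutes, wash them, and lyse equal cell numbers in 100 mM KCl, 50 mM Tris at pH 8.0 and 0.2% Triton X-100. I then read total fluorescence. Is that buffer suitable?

A hasty verdict would reject your KCl for endangering a gradient you do not need. Monovalent ions above about 25 mM can make intact Dictyostelium vesicles clump and lose acidity during isolation, which calls for low-salt sucrose buffer. Evidence for that is mixed, so check a salt series if you ever measure their pH.

Your Triton, however, dissolves the membranes and releases the dye into one common pH. Keep the buffer. Subtract a zero-time blank, read against FITC-dextran standards in the same solution, and compare uptake per cell.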